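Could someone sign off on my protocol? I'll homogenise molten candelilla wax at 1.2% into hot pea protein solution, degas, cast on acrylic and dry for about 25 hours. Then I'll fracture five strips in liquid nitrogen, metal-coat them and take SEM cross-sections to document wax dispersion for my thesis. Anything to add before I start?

Best answer: Yes. Your evidence for uniform mixing would be the absence of a visible boundary, and that counts only if the method would reveal one. Imaging that mainly follows height can carry smoothly from one substance into the next.

This probably explains why films like yours can look unlayered in fracture SEM, complete with embedded globules, when part of the wax lies along both faces. All five strips could support the same wrong description.

Stain the wax with Sudan III before homogenising. Stand some emulsion at the drying temperature for at least 25 hours, taking a coloured cream as a warning. Whatever it does, section the films and look for dye-rich bands by differential interference contrast at about 200×, with a lipid-free film for reference. Add several SEM fields of each face at 1000–2500×. Include the acrylic side even if the cream rises, because wax can collect underneath too.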